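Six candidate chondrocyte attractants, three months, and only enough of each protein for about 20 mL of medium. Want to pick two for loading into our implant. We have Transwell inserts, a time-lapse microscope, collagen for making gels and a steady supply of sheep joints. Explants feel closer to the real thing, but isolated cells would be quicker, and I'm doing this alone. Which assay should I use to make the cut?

Use the Transwells to make the cut, then confirm your two winners in explants. Explant outgrowth takes weeks and would use too much protein for a dose comparison.

Use 24-well inserts with 8 µm pores, thinly coated with collagen on both sides. Serum-starve primary or first-passage chondrocytes overnight, then add 50,000 in 100 µL above 600 µL of attractant, all in serum-free medium with 0.1% BSA. Include BSA alone and 10% serum as controls, and pilot these first to choose a time between 6 and 18 hours. Fix, swab the upper face, stain with DAPI and count five fields blind.

Test three doses, typically 1, 10 and 100 ng/mL for growth factors, in duplicate on cells from three sheep. That takes about 11 mL per candidate, mostly at the lower doses. Freeze single-use aliquots in low-binding tubes. Rank by consistent increase over control, then retest the leaders with equal concentrations on both sides to separate attraction from faster random movement.

Aim to finish by week six. Then load the best two into your implant or collagen gel, culture inside cartilage rings for three to four weeks alongside unloaded controls, and count the invading cells. This checks that they can draw cells out of real matrix. Surface erosion in culture may also release cells, so a protein that protects cartilage can look like a poor attractant. This doesn't hold everywhere, so check whether counts track erosion in the same sections before rejecting either. Keep time-lapse imaging of collagen invasion for breaking a tie.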